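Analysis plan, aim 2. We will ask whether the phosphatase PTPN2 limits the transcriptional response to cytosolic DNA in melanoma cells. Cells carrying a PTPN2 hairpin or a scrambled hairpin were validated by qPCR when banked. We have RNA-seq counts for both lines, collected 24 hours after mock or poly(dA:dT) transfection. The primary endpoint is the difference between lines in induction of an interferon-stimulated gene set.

First, estimate PTPN2 depletion within the stimulated libraries. Divide normalized knockdown counts by scrambled counts, repeat for mock, and test the hairpin-by-treatment interaction. Stimulation can restore a silenced transcript within a day while controls stay flat, so validation at banking is insufficient. Evidence for such rebound is narrow, and these counts will show whether it occurred here.

If the stimulated ratio approaches 1, we will classify a null endpoint as inconclusive, because the lines may no longer differ in PTPN2. We will then repeat the comparison using a CRISPR knockout.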